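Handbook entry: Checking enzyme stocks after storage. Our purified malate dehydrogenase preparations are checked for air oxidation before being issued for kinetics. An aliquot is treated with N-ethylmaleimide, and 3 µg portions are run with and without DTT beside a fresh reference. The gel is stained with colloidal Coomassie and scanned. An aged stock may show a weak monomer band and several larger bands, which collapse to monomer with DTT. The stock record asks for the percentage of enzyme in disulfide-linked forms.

Use ordinary densitometry on the scan.

1. Confirm how the bands were detected, because this decides whether intensity can stand for amount. On a Western, oxidized monomer can escape the antibody until it is reduced, and its disappearance can greatly exaggerate cross-linking. That situation calls for a diagonal gel, with reduction after separation. These gels are stained with Coomassie, which binds protein largely regardless of the state of its cysteines. Enzyme at monomer size will therefore be visible, and one dimension is enough.

2. Check that the strongest band lies within the linear range, using a dilution series of the reference. An overloaded monomer band reads too low and makes the stock look worse than it is.

3. Inspect the DTT lane and note any bands that remain above the monomer. They are contaminants or species that resist reduction, and should not be scored as disulfide-linked enzyme.

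4. In the lane without DTT, integrate the monomer and all DTT-sensitive material above it, subtracting background from each. Include smears, since a broad, faint region can hold as much protein as a sharp band.

5. Calculate the percentage as 100 × upper/(upper + monomer). Do not divide the dimer signal by two. Staining follows mass, so the ratio already gives the share of subunits that are linked.

6. Compare the summed signal with that of the DTT lane. The two should agree within loading error. If the non-reduced lane falls short, look for material in the well and mark the percentage as a probable underestimate, because large aggregates may not have entered.

7. Repeat the calculation for the fresh reference, then record both percentages with the date and scan. The reference shows how much linkage is present before storage.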